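A hasty reader would call immune cells' outward drift in a collagen droplet mere background, provided that attractant was added equally inside and out. But collagen may bind attractant, leaving a weak gradient, so subtracting the drift can understate directed migration.

Similarly, volunteers watching a control nature video alone in dim light become somewhat detached, which shrinks the apparent effect of a procedure meant to induce detachment. Both baselines resemble weak treatments.

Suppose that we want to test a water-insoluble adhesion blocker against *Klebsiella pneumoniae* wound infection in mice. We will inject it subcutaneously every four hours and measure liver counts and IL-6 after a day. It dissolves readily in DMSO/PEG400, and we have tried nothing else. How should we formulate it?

Controls will receive the carrier repeatedly, and any improvement it causes narrows the gap available to the drug.

| Control | Own effect | Understated result |
|---|---|---|
| Uniform attractant | Drift | Migration |
| Video | Detachment | Induction |
| Solvent | Possibly milder infection | Drug benefit |

For *Klebsiella* this is a suspicion. With *Pseudomonas aeruginosa*, 40% PEG400 stops growth, and combined with 5% DMSO it can lower organ counts and inflammation from a distant site. Matched controls cannot retrieve a benefit hidden that way, so inactivity outranks easy dissolution. Try 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin, run *Klebsiella* growth curves with and without it, and compare it with saline in infected mice. It should barely shift either readout. Carry both controls forward.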